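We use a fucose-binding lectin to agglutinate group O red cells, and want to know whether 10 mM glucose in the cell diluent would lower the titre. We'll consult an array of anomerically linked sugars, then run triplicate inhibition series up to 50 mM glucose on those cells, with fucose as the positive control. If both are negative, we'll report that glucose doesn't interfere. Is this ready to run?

Paired negatives make me pause, because methods that overlook the same thing will agree even when mistaken. These two both miss a separate pocket that buries a sugar's anomeric hydroxyl: the linker keeps the sugar out, and inhibition registers only the sites that hold cells. Glucose could thus bind your lectin unnoticed.

That misleads only if you claim that glucose doesn't bind. You are asking whether it hinders agglutination, which your series tests directly, on the relevant cells and beyond your working concentration. Binding elsewhere cannot overturn that answer. Run it as written and, if glucose doesn't inhibit, report that it doesn't interfere under those conditions.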